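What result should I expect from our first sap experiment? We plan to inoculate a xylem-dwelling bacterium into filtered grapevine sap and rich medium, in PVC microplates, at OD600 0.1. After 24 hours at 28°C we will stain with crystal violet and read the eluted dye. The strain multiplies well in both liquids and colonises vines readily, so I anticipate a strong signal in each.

One would ordinarily worry that sap is too dilute, but your strain multiplies well in it. What catches my attention is that your prediction comes from life on one material, while your measurement will be made on another. Being able to multiply and being able to stay put are separate requirements, and restoring an organism's natural fluid may satisfy only the first.

Your cells will have sap, but PVC where the vessel wall should be. Any that fail to hold on will leave with the washes. So be prepared for dark wells in rich medium and faint ones in sap, which could be misread as sap preventing biofilm in the plant. Some strains may attach well anyway, but bare PVC or glass can badly understate a xylem bacterium's capacity in sap, probably because the cellulose-rich wall is absent.

To make a faint result interpretable, add glass-bottomed wells with and without a carboxymethyl cellulose–dopamine coating. A roughly sixfold gain in coverage is possible on glass, although that rests on a single strain and coated PVC is untested. Use 20 mg/mL conjugate in water with 20 µL of 1 M NaOH per mL, leave it overnight at 37°C, and rinse three times. Include cell-free blanks for each surface and liquid, as the coating may retain dye. Measure stained area in at least ten fields per condition before relying on absorbance.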